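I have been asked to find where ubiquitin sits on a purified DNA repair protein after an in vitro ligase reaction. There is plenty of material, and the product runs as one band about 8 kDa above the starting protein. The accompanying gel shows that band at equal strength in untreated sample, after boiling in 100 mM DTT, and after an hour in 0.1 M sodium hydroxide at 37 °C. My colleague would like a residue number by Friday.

Does this need gentle handling? That matters when ubiquitin is on cysteine, serine or threonine. Those linkages can survive an in-gel digest, but thiols cleave thioesters, and heat or alkali can strip esters. This band withstood both DTT and hydroxide, so the bond is an amide, most likely on lysine. I will boil, reduce, alkylate with chloroacetamide and digest overnight with trypsin as usual. Then I will search for 114.0429 Da on lysine and the protein N-terminus, and report the site supported by flanking fragments.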